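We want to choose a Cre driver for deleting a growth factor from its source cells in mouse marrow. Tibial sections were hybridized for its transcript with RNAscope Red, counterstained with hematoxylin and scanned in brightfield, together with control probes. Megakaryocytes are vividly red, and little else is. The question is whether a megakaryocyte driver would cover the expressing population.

The choice depends on whether the other cells really lack signal, so consider how the image forms.

Transmitted light is reduced by both red precipitate and hematoxylin. A dot over pale megakaryocyte cytoplasm stands out, but among tightly packed dark nuclei it may vanish. If a class contains F detectably labeled cells and a fraction m is obscured, brightfield shows B = F(1 − m). A small B can therefore mean either few expressers or heavy masking.

Separating these requires another readout, and the precipitate supplies one because it fluoresces. Rephotograph the same fields with a TRITC/Cy3 filter, and count fluorescent dots within brightfield outlines. Set thresholds on an identically imaged negative probe, reject diffuse or green-channel signal, and verify RNA with the positive probe. This estimates F, and m = (cells positive only in fluorescence)/F. Measure m yourself, since existing support is only qualitative.

If many small cells prove positive, a megakaryocyte driver would leave possible sources intact. Identify those cells with markers before choosing the mouse.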